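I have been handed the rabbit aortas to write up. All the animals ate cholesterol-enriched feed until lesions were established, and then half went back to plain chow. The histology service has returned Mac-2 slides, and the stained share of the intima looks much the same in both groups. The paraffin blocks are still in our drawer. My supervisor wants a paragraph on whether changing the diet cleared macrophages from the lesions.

What catches my eye is cholesterol withdrawal paired with a Mac-2 readout. That stain detects galectin-3, which only some plaque macrophages express. Their share drops as lesions mature and recovers when cholesterol is removed. I am probably missing more cells in the rabbits that stayed on the rich feed, which could conceal real clearance in the others.

So the first job is to recut the blocks and measure total macrophages with RAM11. I will take three to five sections per rabbit, stain their neighbours for galectin-3, counterstain the nuclei and count across entire lesions. For each animal, f is the number of cells positive for both markers divided by all RAM11-positive cells. That gets its own panel as a measure of phenotype.

As a cross-check, the chow-to-cholesterol macrophage ratio should roughly equal the Mac-2 ratio times f(cholesterol)/f(chow), using our own fractions. Areas and counts differ, so RAM11 supplies the actual answer.

Until then, my paragraph can say only that Mac-2-positive area was similar and total macrophage content is undetermined.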